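# Short DNA complexed with PEI lowers secreted hepatitis B surface antigen without targeting it

A transfection carrier and a non-targeting oligonucleotide can each leave a readout untouched, yet suppress it together. In HepAD38 cells, a hepatoma line carrying hepatitis B virus, 25 kDa branched polyethylenimine (PEI) complexed with unmodified, non-targeting DNA of 30–40 nucleotides roughly halves the surface antigen (HBsAg) measured in the medium at 48 hours. Viability, viral RNA and a second secreted viral protein, e antigen (HBeAg), stay unchanged.

Several common controls make this drop look like specific knockdown. PEI alone, oligonucleotide alone and PEI with a plasmid all leave HBsAg unchanged. If you use any of these, or untreated cells, as your baseline, you credit your sequence with an effect of the complex. Healthy cells and steady HBeAg do not establish sequence specificity either.

The effect requires both PEI and short DNA, and it occurs with a simple single-stranded repeat and with unrelated duplexes, including a scrambled one. With the repeat, suppression is absent at 10 nucleotides, dose-dependent at 20 and roughly flat across doses at 30–40, so using less may not remove it. The complexes possibly disturb the assembly or release of HBsAg particles, although they might instead mask the antigen in the immunoassay.

In these cells, X-tremeGENE 9 and One-step DNA Transfecter both avoid the problem, delivering the same single-stranded DNA without lowering HBsAg.

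PEI complexes also lower HBsAg in other hepatitis B cell models and in mice, but there HBeAg falls too, so do not assume it is a stable normalizer. Whether the effect extends to linear PEI, siRNA or modified backbones isn't established, and they should not be presumed free of it. Phosphorothioate oligonucleotides can themselves reduce HBsAg secretion regardless of sequence.

To check another set-up, compare HBsAg at 48 hours in parallel wells given your carrier alone or with a non-targeting oligonucleotide. Match that oligonucleotide to your working one in length, strandedness, chemistry, dose and ratio to carrier. A drop with the complex means your readout has a sequence-independent component.

By default, when measuring sequence-specific HBsAg knockdown in HepAD38 cells, deliver short, unmodified single-stranded DNA with one of those two other carriers, and keep a non-targeting control. If you must keep branched PEI, expect a drop of about half at 30–40 nucleotides without any targeting, and try the matched non-targeting complex first as your baseline.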